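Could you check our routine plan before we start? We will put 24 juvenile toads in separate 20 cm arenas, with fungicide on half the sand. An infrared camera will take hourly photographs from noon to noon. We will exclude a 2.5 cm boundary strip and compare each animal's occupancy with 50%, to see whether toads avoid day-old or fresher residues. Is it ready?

A fixed cutoff and so few pictures made me check for slow responders, since anything that reacts after observation ends gets scored as indifferent. Toads watched for just an hour can average about 50% on a product they clearly avoid over a day, and that hour's confidence interval gives no warning.

For this to happen, recording must end before the period of interest does. Your photographs are sparse, but they span all 24 hours, darkness included. Duration matters far more than frequency here, and hourly positions give almost the same mean as continuous tracking. The plan is ready, so run it as written.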